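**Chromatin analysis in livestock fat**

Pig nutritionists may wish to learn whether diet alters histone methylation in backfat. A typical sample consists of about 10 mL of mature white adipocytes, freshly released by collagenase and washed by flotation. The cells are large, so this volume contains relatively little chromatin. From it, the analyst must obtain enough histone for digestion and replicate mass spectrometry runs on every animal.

Extract the whole cells directly in 0.33 M sulfuric acid, and remove the fat afterwards. Homogenize in about one packed-cell volume, centrifuge lightly and skim. Mix everything beneath the oil for two hours in the cold, then clarify and precipitate the soluble protein.

The customary preliminary isolation of nuclei can sacrifice half to two-thirds of the yield. It offers little cleanup, because adipocytes have scant cytoplasm and acid precipitates most nonbasic proteins. These expectations rest on limited human work, so confirm porcine recovery by immunoblotting equal cell equivalents of extract and starting cells.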